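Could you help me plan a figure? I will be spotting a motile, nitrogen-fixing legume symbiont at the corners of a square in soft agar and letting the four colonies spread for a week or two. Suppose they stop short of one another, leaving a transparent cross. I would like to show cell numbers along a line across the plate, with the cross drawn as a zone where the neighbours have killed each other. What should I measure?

Drawing the cross as dead could put a zero where live cells are abundant. In four-colony plates of Bradyrhizobium diazoefficiens USDA 110 on 0.35% peptone, yeast extract and arabinose agar, the clear centre contains about 10⁸ CFU/ml and the narrow lines contain more. The central cells are alive, with growth and motility suppressed. Your symbiont may behave similarly.

First, sample outside the colonies at about 16, 8, 4 and 2 mm, then in the centre, the arms of the cross and the colonies, changing tips every time. Include an uninoculated plate and agar spiked with a known cell number.

Next, disperse 100 µl of each in 900 µl of sterile water and plate triplicate 20 µl drops. Start at total dilutions of 10⁻² to 10⁻⁶, reaching 10⁻⁸ for turbid samples. Divide colonies per drop by (0.02 ml × total dilution) for CFU/ml. Follow up counts clearly above the blank by viewing fluorescently tagged cells in place.

Finally, apply live/dead staining to the cross and move some of its agar to fresh medium to test outgrowth. Plot the measured counts, and leave killing out of the caption unless those tests support it.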